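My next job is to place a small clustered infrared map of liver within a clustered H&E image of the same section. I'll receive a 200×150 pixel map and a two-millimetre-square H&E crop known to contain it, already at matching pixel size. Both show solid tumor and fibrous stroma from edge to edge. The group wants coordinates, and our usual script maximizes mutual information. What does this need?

Mutual information tends to go astray when a small map is searched across a slide with large background areas, where its best score can fall on glass. Here, though, the map and the whole search area are filled with tissue. Every candidate position pairs tissue with tissue, so there is no empty region to land in, and a penalty on tissue–background pairings would be zero everywhere. I'll run the usual script over the crop, take the position with the highest mutual information, and send the group those coordinates.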